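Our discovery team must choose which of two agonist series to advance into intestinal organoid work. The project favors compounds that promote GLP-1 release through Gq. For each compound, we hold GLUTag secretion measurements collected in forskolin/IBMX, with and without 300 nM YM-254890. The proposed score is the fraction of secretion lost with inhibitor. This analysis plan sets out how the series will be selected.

Forskolin/IBMX-evoked secretion from GLUTag cells falls under YM-254890 even when no test agonist is present, and it does so at concentrations as low as 100 nM. The proposed score would therefore award Gq credit to compounds that act by other routes, and we could advance the wrong series.

Selection will wait for a repeat with 300 nM phorbol 12-myristate 13-acetate (PMA), a stimulus the inhibitor does not detectably affect. We will use the lowest inhibitor dose that nearly abolishes agonist-evoked calcium flux. Receptor-expressing and control cells will each supply basal, PMA-only and PMA-plus-compound measurements under both vehicle and inhibitor. Runs will qualify only if PMA-only release is preserved.

Each compound's effect will be 100 × (PMA plus compound / PMA only − 1), calculated within its pretreatment group. We will favor the series with a clear effect that reproducibly diminishes under blockade. Compounds showing no effect with PMA will be piloted with 50 mM KCl, although its suitability is less certain.

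The existing measurements will be labeled provisional, because rescaling cannot fully recover a heavily suppressed response.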